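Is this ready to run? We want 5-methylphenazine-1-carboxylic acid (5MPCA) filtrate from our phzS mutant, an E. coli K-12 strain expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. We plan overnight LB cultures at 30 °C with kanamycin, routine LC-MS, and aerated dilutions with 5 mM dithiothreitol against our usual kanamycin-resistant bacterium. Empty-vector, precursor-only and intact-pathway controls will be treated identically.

Carried-over kanamycin is harmless here because your target resists it. The words "phzS mutant" gave me more pause, since disabling an enzyme doesn't guarantee a supply of its substrate, and an assay can then test something that isn't there. That can happen with Pseudomonas aeruginosa phzS mutants, whose supernatants may hold little 5MPCA. Nobody knows why, but the concern attaches to those strains, and your host and allele are the combination that does produce it.

Go ahead as written. Keep the temperature at 30 °C and maintain selection, because yield drops without it. Experience differs among labs, and your routine LC-MS already provides the check, at m/z 239.0815. Add the dithiothreitol just before use to increase activity, and begin the twofold series with undiluted filtrate.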